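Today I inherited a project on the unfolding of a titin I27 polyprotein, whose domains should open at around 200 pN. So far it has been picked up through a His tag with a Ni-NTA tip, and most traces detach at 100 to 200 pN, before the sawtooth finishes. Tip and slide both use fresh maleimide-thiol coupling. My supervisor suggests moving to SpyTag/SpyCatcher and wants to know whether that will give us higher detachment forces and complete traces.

Is there any reason a covalent handle would make things worse? It can when it replaces a very strong reversible pair working near 2 nN. At those loads maleimide anchors become limiting, and repeated pulls are thought to strengthen them by hydrolyzing their rings. A tether pulled just once loses that benefit.

Our present handle, though, releases by about 200 pN. That is far below what even a fresh, ring-closed adduct holds during an ordinary AFM pull. The His tag sets our ceiling, and none of our current force range depends on conditioned anchors. The straightforward expectation is therefore right, and replacing it should raise detachment forces.

I will tell my supervisor yes and make the switch with our usual coupling. I see no need for an alkaline incubation or a new linker. I will calibrate the cantilever, allow enough deflection range for the larger final peak, and accept single tethers showing the regular I27 spacing. Then I will confirm that the full sawtooth precedes detachment and analyze the unfolding forces in the normal way.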